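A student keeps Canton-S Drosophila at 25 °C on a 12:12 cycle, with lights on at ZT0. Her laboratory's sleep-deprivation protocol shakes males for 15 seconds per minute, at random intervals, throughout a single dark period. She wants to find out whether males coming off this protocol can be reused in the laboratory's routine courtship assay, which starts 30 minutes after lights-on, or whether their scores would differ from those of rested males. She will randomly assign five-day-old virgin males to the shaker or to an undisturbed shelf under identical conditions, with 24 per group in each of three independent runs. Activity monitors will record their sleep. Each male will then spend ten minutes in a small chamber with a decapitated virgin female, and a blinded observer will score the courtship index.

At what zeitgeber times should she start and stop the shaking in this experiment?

On a 12:12 cycle with lights on at ZT0, the dark period runs from ZT12 to ZT24, and the routine courtship assay begins at ZT0.5. A male coming off the laboratory's protocol therefore has half an hour between his last shake and his test. Should the student preserve that gap or lengthen it?

Fifteen seconds in every minute for twelve hours adds up to three hours of actual shaking. That could leave a male fatigued or mechanically stressed as well as short of sleep, and any of these might lower his courtship. If she wanted to isolate the effect of sleep loss, she would need to separate them, perhaps with a group shaken at another time of day. However, she is asking whether these particular males can be reused. A lower score from bruising counts against reuse just as much as a lower score from sleepiness.

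Stopping early to let the flies settle is tempting, but even two hours would remove a sixth of the treatment and give them a chance to sleep in darkness. She might then find normal courtship in flies that had been treated more gently than those she hopes to reuse. Shaking past lights-on would err in the opposite direction. Could the half-hour gap itself hide an effect? It is short beside the many hours of sleep lost, and it falls during the morning activity peak and the transfer to chambers, so we would expect little recovery. Whatever recovery does occur would also occur in routine use.

Time of day affects courtship, but both groups share the same light cycle and assay time. The monitors will show whether the shaken males really lost sleep, while random assignment, blinded scoring and decapitated females limit other sources of difference. With 72 males per group, she should be able to detect a shift of about half a standard deviation.

She should start shaking at ZT12 and stop at ZT24, which is ZT0 of the test day, then begin the assay at ZT0.5. We can be confident in these times because they reproduce exactly what a reused male would experience.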